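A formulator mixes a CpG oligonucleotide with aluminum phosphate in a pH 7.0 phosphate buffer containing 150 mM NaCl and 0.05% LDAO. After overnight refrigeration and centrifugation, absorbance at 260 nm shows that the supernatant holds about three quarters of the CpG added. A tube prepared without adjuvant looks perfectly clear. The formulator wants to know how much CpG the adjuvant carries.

**1. What is the usual calculation, and why does it fail here?**

Missing CpG is normally counted as bound. However, 0.05% LDAO can remove free CpG, apparently by precipitation, even in clear, neutral saline. Negatively charged aluminum phosphate should bind little CpG, so suspect the detergent first.

**2. Can the tube without adjuvant correct the result?**

Not alone, because it can lose CpG too, shifting the estimate either way. Process aluminum-free tubes with no LDAO, any carryover level and 0.05% exactly like the samples. Read A260 against matched blanks, then divide each supernatant concentration by the detergent-free value to obtain recovery. Evidence for this loss is limited and laboratories disagree, so let these tubes decide for your buffer.

**3. When can binding be reported?**

Report it only where aluminum-free recovery is complete within replicate error. If recovery is low, omit components singly to confirm the cause, then reduce LDAO and retest. Once it passes, use bound fraction = 1 − (sample supernatant concentration/control concentration), and check that the answer fits the adjuvant's zeta potential.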